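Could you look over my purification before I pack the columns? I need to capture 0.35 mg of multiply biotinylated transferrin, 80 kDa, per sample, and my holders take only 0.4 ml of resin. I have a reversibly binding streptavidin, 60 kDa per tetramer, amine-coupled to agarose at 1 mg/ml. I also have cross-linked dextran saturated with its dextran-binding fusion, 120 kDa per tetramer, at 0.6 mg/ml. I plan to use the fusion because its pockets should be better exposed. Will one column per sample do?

First convert both loadings to moles of assembled ligand, because your bed size is fixed and the number of tetramers will decide this. Divide mg/ml by the whole tetramer's mass in kDa and multiply by 1,000. The agarose carries about 17 nmol/ml and the dextran only 5. Better exposure is unlikely to repay that gap.

Next, multiply density by targets bound per tetramer. Assume two usable pockets, with efficiencies of 0.5 when amine-coupled and 0.75 when oriented, giving 1.0 and 1.5 targets. Multiplying by 80 kDa ÷ 1,000 predicts about 1.3 mg/ml for agarose and 0.6 mg/ml for dextran.

At 80% loading, your holders would take roughly 0.43 and 0.19 mg respectively. Pack the agarose, and one column per sample should do.

Those efficiencies have little evidence behind them and may differ for transferrin. Overload a spare column for 30 minutes, then subtract the protein in the flow-through and washes from the input. Assay the eluate as well before committing your samples.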